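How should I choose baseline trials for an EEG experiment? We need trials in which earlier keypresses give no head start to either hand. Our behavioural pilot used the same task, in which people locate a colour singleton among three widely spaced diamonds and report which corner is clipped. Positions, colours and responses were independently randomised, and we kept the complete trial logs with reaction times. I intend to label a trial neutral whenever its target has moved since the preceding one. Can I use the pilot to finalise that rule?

Your rule looks back only one trial. Moving the target may remove the latest response's benefit while older responses still help at the new position, leaving your neutral trials primed. Evidence for this delayed transfer is limited and its mechanism is unsettled, so measure it in your pilot.

1. Before removing any trials, code lags k = 1 to 8. Set R_k to +0.5 for a response match and −0.5 otherwise, and code colour, C_k, similarly. Let P_k say whether the current target's location then held a target, a distractor or nothing. Record the distance d_k between targets.

2. Regress reaction time on R_k, P_k, their interaction and C_k for all lags in one mixed model, with effects varying by participant. Plot switch-minus-repeat benefits and confidence intervals by lag and position category.

3. Decide beforehand what benefit would spoil your baseline, and fix an older window, such as lags two to five. Test the different-position benefit at lag one, its average in that window, and their difference. This is the decisive step, because your rule needs both estimates to exclude a benefit that large.

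4. Replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where retention λ lies between zero and one. Fit complete transfer (g = 1), strict specificity (g = 1 at zero distance, otherwise 0) and graded transfer (g = exp(−d/σ)). Estimate λ and, where needed, σ by maximum likelihood per participant, and compare AIC.

5. Predict held-out blocks, allowing for the advantage over a no-history model to shrink by perhaps half. Overlay predicted and observed lag profiles, since even a winning graded model can predict too much transfer at lag one and too little later.

If the profiles agree, choose baseline trials with H near zero. Otherwise, use the response-history contribution predicted in step 2. Even under strict specificity, you must account for older targets at the current position.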